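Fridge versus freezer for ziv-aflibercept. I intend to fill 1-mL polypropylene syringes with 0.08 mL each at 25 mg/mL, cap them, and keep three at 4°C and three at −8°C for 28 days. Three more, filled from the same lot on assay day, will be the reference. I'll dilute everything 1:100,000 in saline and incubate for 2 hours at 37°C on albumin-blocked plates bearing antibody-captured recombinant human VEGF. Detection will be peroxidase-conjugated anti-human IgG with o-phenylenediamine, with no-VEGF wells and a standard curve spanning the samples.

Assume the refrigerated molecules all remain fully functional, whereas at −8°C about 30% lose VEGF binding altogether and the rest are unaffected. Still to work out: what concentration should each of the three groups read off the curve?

Diluting 25 mg/mL by 1:100,000 gives 250 ng/mL. To produce signal, a molecule must both bind the captured VEGF and carry an Fc, so molecules that have lost binding will wash away without competing for sites.

The stored samples spend 28 days against polypropylene while the reference spends very little time there, so loss to the syringe wall would not cancel. However, each syringe holds 2 mg of protein against roughly 1 to 2 square centimetres of surface. A protein monolayer would take up roughly a microgram, or 0.05% of the contents. Even a 5% drop would require 100 µg, so this cannot blur your comparison.

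Adsorption matters more after dilution, when there is little protein and the saline contains no carrier. All three groups share that step, so it should largely cancel between them, although absolute readings could run low against standards made in a protein-containing buffer. Prepare standards and samples promptly in the same diluent and low-binding tubes.

Saturation of the captured VEGF could also hide a loss, because 250 ng/mL is about 2 nM of a very tight binder. Mere curvature is corrected by the standards, since a sample containing 175 ng/mL of active drug behaves like a 175 ng/mL standard. The curve would have to be nearly flat between 175 and 250 ng/mL to conceal the difference. Your bracketing standards would show that directly, and you would then dilute further.

The fresh and refrigerated groups should each read about 250 ng/mL, and the −8°C group about 175 ng/mL. Corrected for dilution, those are 25, 25 and 17.5 mg/mL of VEGF-binding drug. The −8°C group should thus read 70% of the reference concentration, although its raw absorbance may fall by less than 30%.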